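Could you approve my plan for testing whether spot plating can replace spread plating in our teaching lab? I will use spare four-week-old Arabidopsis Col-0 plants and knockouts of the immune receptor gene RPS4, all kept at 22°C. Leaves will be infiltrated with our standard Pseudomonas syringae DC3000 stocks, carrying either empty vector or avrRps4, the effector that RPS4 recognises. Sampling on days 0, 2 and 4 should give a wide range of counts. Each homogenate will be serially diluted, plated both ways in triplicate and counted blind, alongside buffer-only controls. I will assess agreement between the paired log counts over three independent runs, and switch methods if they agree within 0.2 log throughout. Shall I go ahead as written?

What has to hold is that both plating methods see the same bacteria over the range of counts your students will meet, so I have tested the plan against that aim.

The plant genetics gives me a moment's pause. I know that Col-0 has a second receptor pair, RPS4B with RRS1B, that also recognises AvrRps4, so your knockout may keep much of its resistance. That would matter if you were demonstrating the loss of immunity. Here, though, each homogenate is compared with itself, and the reason for its titre is irrelevant. Nor should it narrow your range, because day 0 supplies low counts and the empty vector strain should grow by several orders of magnitude in either genotype.

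Could the late samples cause trouble? Heavily infected leaves may collapse by day 4, making bacterial load a poor measure of susceptibility, but both methods would still receive the same suspension. Plasmid loss or variation between plants would likewise affect both members of a pair. Carryover of leaf material or merging of colonies could affect spots more than spreads, but that would be a real weakness of spot plating, and exactly what your comparison should detect.

That leaves counting noise, since spots hold fewer colonies. Three spots of about twenty colonies give a sampling error near 0.06 log, and the spread plates add little to it, so your 0.2 log limit is about three standard deviations away. Sparser spots would be noisier and could occasionally breach the limit by chance. Requiring agreement throughout is therefore strict, but it errs towards keeping a method that already works, and imprecision at the counts you actually obtain is a fair thing to judge. You are also assessing paired agreement, which avoids the flattering correlation that a wide range would produce. Blind counting, buffer controls and three independent runs cover observer bias, contamination and an unusually good day.

None of these concerns undermines the comparison, and I am confident it will give you a sound basis for deciding. Yes, go ahead as written.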